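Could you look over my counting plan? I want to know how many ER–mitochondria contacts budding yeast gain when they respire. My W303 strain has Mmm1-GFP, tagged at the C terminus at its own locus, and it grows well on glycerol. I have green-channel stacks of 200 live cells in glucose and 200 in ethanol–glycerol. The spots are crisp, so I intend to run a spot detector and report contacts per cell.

Those stacks support only a count of "Mmm1 foci". In roughly a quarter of cells, C-terminally tagged Mmm1 forms spots away from mitochondria, with no detectable ERMES partners. It is anchored in the ER and can cluster there even when glycerol growth is normal.

To count ERMES contacts, repeat the imaging:

1. Tag endogenous Mdm12 or Mdm34 at its C terminus and add a red mitochondrial matrix marker.
2. Collect both channels through whole cells in 0.2–0.3 µm steps.
3. Count foci that overlap or border mitochondria in individual slices.

If you keep Mmm1, add the matrix marker and ideally a second tagged subunit, then verify each spot. Report the fractions of spots rejected and cells affected in each medium, because the stray frequency is not well established across conditions.

Expect five or six foci per cell in glucose and around nine in ethanol–glycerol. Matching those values would not validate your current spots, since one stray in every fourth cell raises the glucose mean by only about 5%.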